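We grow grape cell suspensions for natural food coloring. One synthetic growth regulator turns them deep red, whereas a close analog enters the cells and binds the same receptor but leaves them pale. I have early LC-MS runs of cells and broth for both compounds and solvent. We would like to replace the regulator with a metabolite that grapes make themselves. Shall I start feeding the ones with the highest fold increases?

Let the pale cultures guide your choice. Favor metabolites that shift with the reddening compound while staying at solvent levels with the analog, since even huge shared shifts are weak leads. Count drops equally, because cells can lose an active molecule by releasing it. Broth dilutes such molecules, so extract every candidate's signal from the raw runs without a minimum intensity. Accumulation there strengthens a lead, although absence does not eliminate it. This reasoning is little tested and drops may just mean consumption, so feed the exact molecules at several concentrations, measuring color and survival.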